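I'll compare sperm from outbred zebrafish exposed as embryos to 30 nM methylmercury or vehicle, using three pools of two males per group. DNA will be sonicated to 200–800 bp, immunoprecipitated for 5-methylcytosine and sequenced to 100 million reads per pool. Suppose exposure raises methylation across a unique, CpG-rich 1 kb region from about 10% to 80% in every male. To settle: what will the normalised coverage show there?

If this experiment missed the change despite good libraries and successful pull-down controls, the likeliest hidden step would be saturation of capture. Immunoprecipitation counts recovered fragments, and a CpG-rich fragment can carry several methylcytosines even at 10% methylation. If those were enough for full recovery, both groups would look alike, and fully methylated and unmethylated controls would not reveal it.

As a rough estimate, a 500 bp fragment with 30 CpGs would carry three methylated sites per strand before exposure and 24 afterwards. Zebrafish sperm DNA is heavily methylated, so ordinary fragments competing for antibody carry roughly five to ten. The control fragments should therefore compete weakly and the exposed fragments strongly. Saturation may compress the difference, but is unlikely to erase it. If the 10% instead represents a minority of fully methylated molecules, recovery should track their increase more directly.

Normalisation could also hide the gain if capture rose equally across the genome. An already heavily methylated genome has little room for that, and one kilobase contributes negligibly to the library total. Depth is ample, since 100 million reads over roughly 1.4 billion bases average about 70 per kilobase, and the region maps uniquely.

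Normalised coverage should be clearly higher in all three exposed pools, probably by severalfold, forming a peak over the region with shoulders extending a few hundred bases to either side. The ratio need not be eightfold, because capture is not linear in percentage methylation.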